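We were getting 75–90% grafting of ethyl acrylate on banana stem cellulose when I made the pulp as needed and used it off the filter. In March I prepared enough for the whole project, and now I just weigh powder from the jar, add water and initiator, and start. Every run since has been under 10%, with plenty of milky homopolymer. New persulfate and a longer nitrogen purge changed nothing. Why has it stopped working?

My best bet is that the pulp hornified when you dried it. Off the filter, cellulose is swollen and open to reagents. Drying closes its pores, and a few minutes in water won't reopen them, so the persulfate ends up polymerizing monomer in the liquid. All that homopolymer shows that your initiator and monomer are working.

First try stirring the powder slowly in the reaction water for 24 hours at room temperature, then grafting in that same water. Reswelling alone can make the difference between almost no grafting and a good yield, though how fully it works may depend on the pulp. To check, run soaked and unsoaked powder beside a small batch of never-dried pulp, using the same solutions and the same dry mass. If the fresh pulp gives 75–90% again, the stored material is the problem, and if the soaked powder matches it, just start each run a day ahead.

If water isn't enough, disperse the soaked powder in a blender, then swell it in about 5–8% sodium hydroxide for an hour at room temperature. Wash to neutral and use it straight off the filter. Recovery may be only partial. Stronger alkali, around 18%, swells it further but converts it to cellulose II, which spoils comparison with your earlier results. Giving the wet pulp 10–15 minutes with the persulfate at reaction temperature before adding monomer can also favor grafting.

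The other possibility is that the large March batch was less thoroughly pulped or washed, leaving lignin that hinders grafting. Suspect this if it is browner than usual or swelling doesn't help, and compare its kappa number with that of fresh pulp. If it is higher, repeat your bleaching and washing. Should fresh pulp fail too, check the bath temperature and any changes in monomer or workup since March.

Never-dried pulp is the surest fallback, and you can still prepare it in bulk. Press it to a damp cake and refrigerate it, sealed, for up to a couple of weeks, avoiding freezing, which also closes pores. Dry a small piece at 105 °C to find the solids content, and use that for both weighing out and calculating grafting.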